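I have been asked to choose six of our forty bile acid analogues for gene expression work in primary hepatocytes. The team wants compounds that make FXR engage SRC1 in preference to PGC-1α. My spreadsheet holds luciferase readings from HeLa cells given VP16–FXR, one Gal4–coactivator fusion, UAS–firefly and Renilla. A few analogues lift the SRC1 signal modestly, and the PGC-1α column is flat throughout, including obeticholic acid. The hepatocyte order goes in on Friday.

I could call those few analogues selective, but that requires a PGC-1α assay capable of responding, and my reference agonist did nothing in it. I see no RXR in the transfection. Gal4 takes care of DNA binding, yet FXR can still need added RXR to recruit coactivators, perhaps because the cells make too little for the overexpressed receptor. Its absence can hide PGC-1α recruitment entirely and leave only strong agonists visible with SRC1. My shortlist could therefore reward false selectivity and discard useful weak compounds.

I will pilot both coactivators first. Each well of a 96-well plate gets 50 ng reporter, 5 ng of each fusion and 1 ng Renilla. I will compare no RXR with doses around 5 ng of unfused RXRα plasmid, evening out DNA with empty vector. Vehicle, obeticholic acid or chenodeoxycholic acid goes on after 24 hours, and I read a day later.

Then I will rescreen at the lowest RXR dose that responds reliably, dividing firefly/Renilla by the matching vehicle ratio. The hepatocytes can wait for that ranking.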